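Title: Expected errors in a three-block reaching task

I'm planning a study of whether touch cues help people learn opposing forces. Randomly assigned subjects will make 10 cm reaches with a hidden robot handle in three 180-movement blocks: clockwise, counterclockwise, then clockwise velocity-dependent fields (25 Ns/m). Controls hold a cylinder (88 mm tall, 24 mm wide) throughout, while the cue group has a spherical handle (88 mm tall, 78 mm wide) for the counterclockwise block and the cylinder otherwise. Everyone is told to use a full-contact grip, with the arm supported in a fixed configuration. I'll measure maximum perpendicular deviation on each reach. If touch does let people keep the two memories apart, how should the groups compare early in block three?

In block one, both groups learn to push counterclockwise against the clockwise field. In block two, they learn the opposite compensation. Controls have nothing in the hand to signal the return of the first field, so they should begin block three still pushing clockwise. That push adds to the robot's force, producing large clockwise deviations, probably larger than on their very first exposure.

If touch keeps the memories apart, the cue group will associate the counterclockwise field with the sphere. Returning to the cylinder should then retrieve at least some of the compensation learned in block one.

Could handle shape itself change reach curvature and mimic this benefit? It would have to affect the reaches being compared, yet in block three both groups hold the same cylinder, in the same field, with the same arm configuration and handle experience from block one. Any direct effect of the cylinder is shared. The sphere could matter indirectly if it greatly weakened learning in block two, leaving less to carry over, but with a full grip and a supported arm, subjects face essentially the same load of several newtons for 180 reaches. That is ample practice for both groups to adapt, as your block-two curves will let you see. Handle shape is therefore unlikely to change the prediction.

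Compare signed deviations over the first five to ten reaches, because relearning will soon bring the groups together.

**Early in block three, the cue group should show smaller clockwise deviations than controls.** Complete separation would put their errors near their late block-one level, while partial separation would put them between that level and the controls' errors.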